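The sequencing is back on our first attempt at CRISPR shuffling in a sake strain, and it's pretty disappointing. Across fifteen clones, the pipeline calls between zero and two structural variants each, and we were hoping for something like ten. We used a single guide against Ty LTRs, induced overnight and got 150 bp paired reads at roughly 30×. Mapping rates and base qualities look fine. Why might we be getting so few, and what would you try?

My first suspicion is that the pipeline is missing rearrangements. An LTR is about 330 bp and a full Ty about 6 kb, so 150 bp pairs rarely anchor in unique sequence on both sides of a junction. Callers discard the ambiguous reads even though overall mapping looks fine. In a diploid sake strain, 30× also leaves only about 15× for a heterozygous junction.

Ten is also probably too much to expect. One round in a diploid tends to give one or two rearrangements per clone, plus some loss of heterozygosity, though your guide and strain may differ. Longer induction mostly costs viability, probably because cutting itself drives loss of CAS9, so survivors gain a few changes and then stop.

Start by plotting read depth relative to the parent in 5 to 10 kb windows, ideally against a sake assembly such as Kyokai 7. Steps at Ty sites reveal unbalanced events. Balanced translocations won't show, so also run the clones beside the parent on a pulsed-field gel. If bands have moved, the shuffling worked, and nanopore sequencing at 40 to 50× with a read N50 above 20 kb should resolve most junctions.

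If the karyotypes look parental, weak induction is next. Many sake strains use galactose poorly, so an overnight induction may do little if Cas9 is under GAL1. Compare survival with and without induction, including a no-guide control. Sustained cutting at many LTRs should kill most cells. If it doesn't, pregrow in raffinose and retest in 2% galactose, or move to an estradiol-inducible promoter.

Poor killing could also mean that the guide matches too few of this strain's LTRs. Count exact matches with an intact PAM in the sake assembly, and redesign or add a second guide if there are only a handful. If a proven ADE2 guide cuts well under the same conditions, the LTR guide is the problem.

Check your reads for CAS9, but keep clones that have lost it, since they are often rearranged. Keep selection on during induction, induce several independent transformants, and pick small, late colonies too, since rearrangements can slow growth.

To approach ten, try several rounds, restoring CAS9 if needed and checking that events accumulate. Once induction works, compare a pulse of two to four hours with overnight, as it may give as many events with far more survivors. Screen by gel before paying for more sequencing.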